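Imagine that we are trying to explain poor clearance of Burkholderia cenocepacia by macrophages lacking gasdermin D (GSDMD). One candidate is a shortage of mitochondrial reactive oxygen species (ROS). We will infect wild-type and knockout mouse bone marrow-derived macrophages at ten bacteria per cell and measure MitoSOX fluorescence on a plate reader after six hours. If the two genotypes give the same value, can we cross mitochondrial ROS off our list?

Begin with what the instrument adds together. After background subtraction, a well's fluorescence can be written as

F = N × s + R,

where N is the number of intact cells, s is their mean signal, and R is whatever signal remains from ruptured cells. Equal F would imply equal s if N and R matched. In this infection, however, wild-type macrophages lyse more than the knockout, so we cannot assume that they match. Equal totals therefore leave s undetermined.

The remedy is to make lysis comparable experimentally, which glycine does by bringing wild-type lysis down to about the knockout level.

1. Plate each genotype in four groups: untreated, glycine alone, infected, and infected with glycine.
2. Supply glycine at 5 mM one hour before adding ten bacteria per cell, and keep it present throughout.
3. Collect supernatants at six hours and assay lactate dehydrogenase (LDH), including a fully lysed control. Calculate percent release as 100 × (sample − uninfected)/(fully lysed − uninfected), and confirm that the genotypes match under glycine.
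4. Incubate the cells with 2 µM MitoSOX in imaging solution for 30 minutes at 37°C in 5% CO₂. Wash with PBS and read in imaging solution at 510/580 nm.
5. Express fluorescence relative to untreated cells and apply two-way ANOVA with Holm's adjustment.

Expect similar values without glycine and a higher wild-type value with it. The equation does not tell us why, since glycine could alter more than one term. Rupture may ordinarily conceal wild-type signal, or protection may let damaged cells produce ROS for longer. The difference should therefore be described as one found under glycine.

Present both conditions alongside the LDH values, and keep mitochondrial ROS among the candidate explanations for poor clearance.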